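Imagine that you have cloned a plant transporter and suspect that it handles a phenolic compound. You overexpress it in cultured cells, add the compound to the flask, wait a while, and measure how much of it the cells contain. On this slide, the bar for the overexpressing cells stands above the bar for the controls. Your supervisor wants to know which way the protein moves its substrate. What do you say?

You say that you cannot tell yet. Plant cells often fasten sugars onto phenolics so quickly that most of what they hold is glycoside, and those bars show none of it. An exporter can drain that large reserve while the little free pool actually grows. The cells hold less overall, and your assay says more. Why the free pool grows is unproven, although hydrolysis in internal compartments is one possibility. Nor do we know how common this is, so test your own system.

Start by running fed and unfed control cells through LC-MS. That reveals the background and the derivatives, which gain 162.053 daltons with every hexose. If metabolism is negligible, you need only the parent in cells and medium.

Next, incubate control and expressing cells, equally dense and identically induced. Filter, and immediately freeze both the cells and the liquid. Extract the cells in acidified methanol, and measure parent and conjugates on both sides, using a glycoside standard for the glycosides. Without a mass spectrometer, measure before and after β-glucosidase, and prove that digestion is complete.

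Now comes the step that matters most. Count every form, in moles per incubation. Call the total inside C and the total outside M. Divide their sum by what you added, because differing losses can masquerade as transport. Then work out C/(C + M). Has it fallen relative to controls, with more in the medium? That supports export. The mirror image supports import. If it stays put while the balance of free and conjugated forms shifts, think about metabolism or compartmentation.

For corroboration, compare your protein's enrichment in plasma membranes over microsomes with that of H⁺-ATPase. Weaker enrichment hints at an internal pool. Silencing an exporter in plants should also reduce root secretion and increase stored conjugates. Finally, intact cells cannot tell you which form travels. That takes a cell-free system, such as purified protein in liposomes.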